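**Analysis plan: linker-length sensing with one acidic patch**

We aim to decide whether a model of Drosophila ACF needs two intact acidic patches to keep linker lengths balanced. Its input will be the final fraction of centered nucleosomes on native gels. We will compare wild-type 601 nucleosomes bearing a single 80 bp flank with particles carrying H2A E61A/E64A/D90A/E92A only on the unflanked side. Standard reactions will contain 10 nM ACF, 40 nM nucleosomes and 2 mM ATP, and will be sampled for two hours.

Two-hour fractions will not be entered as endpoints without verification. The asymmetric substrate centers transiently, and at limiting ACF its departure can take overnight to days to appear. Fitting the early plateau could wrongly imply that one patch keeps linkers balanced.

For each substrate, we will therefore add one ordinary time course at 100 nM ACF and a 17-hour, room-temperature sample at 10 nM. Sampling will extend to about 90 hours only if these disagree, the distribution is still changing or enzyme stocks rule out the excess reaction. A fraction that is still changing will not be fitted as final.

No-ATP and wild-type reactions will span every incubation. Drift without ATP, or wild-type particles losing centering or falling apart, will require us to correct stability and repeat. Any claim about which end is occupied will rest on H2B(S53C) cross-linking.

If both added tests stay centered, we will retain the two-hour values. If only the asymmetric particles leave the center, and only with ATP, we will model their centering as an intermediate and conclude that this single patch does not maintain balanced linkers.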